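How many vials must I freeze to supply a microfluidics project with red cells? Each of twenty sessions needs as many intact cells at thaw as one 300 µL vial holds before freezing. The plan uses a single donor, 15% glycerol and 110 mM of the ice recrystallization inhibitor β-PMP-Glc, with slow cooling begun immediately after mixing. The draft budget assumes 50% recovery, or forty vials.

The arithmetic borrows a yield while allowing the additive no lead time. When protection develops during contact with cells, a recovery figure belongs to the timing as well as the formula, and can't be carried over without it.

Fifty percent is what this glucoside gives after 5–10 minutes at room temperature. Frozen immediately or held on ice, it gives about 20% at best, which is worse than glycerol's 30–40%, through a mechanism nobody has identified. Forty vials would last eight sessions at most.

I'll correct the method before the count, giving every vial 10 minutes at room temperature on a staggered clock. I mustn't stretch the compound over more vials at 55 mM, where it can again do net damage. I'll thaw a few trial vials alongside glycerol controls, divide twenty by the measured fraction intact, and add spares to that number.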